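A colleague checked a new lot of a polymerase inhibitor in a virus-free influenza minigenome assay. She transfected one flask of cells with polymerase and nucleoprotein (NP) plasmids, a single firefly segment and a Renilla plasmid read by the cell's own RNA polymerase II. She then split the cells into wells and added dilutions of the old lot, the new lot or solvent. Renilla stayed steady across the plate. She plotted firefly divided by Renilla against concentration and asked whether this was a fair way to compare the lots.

A hasty review would reject her ratios and request a series with extra NP, spending another plate on a problem that her experiment does not have. That concern belongs to assays in which two reporter segments compete and the polymerase dose is raised. Without additional NP, raw expression can then fall, especially for the longer segment, while the normalised ratio suggests that competition has eased.

Her wells all came from one transfected flask, so their plasmid proportions are the same. They also contain only one segment. Renilla is expressed independently of the viral polymerase, and its steady signal means that a falling ratio reflects falling firefly output.

Her analysis is sound, and she should finish it in the ordinary way. She should subtract background, divide firefly by Renilla in each well, and express each value as a percentage of the mean for the solvent wells. She can then fit a concentration-response curve for each lot and compare the concentrations giving half-maximal inhibition, using independent repeats to judge whether any difference exceeds normal variation.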